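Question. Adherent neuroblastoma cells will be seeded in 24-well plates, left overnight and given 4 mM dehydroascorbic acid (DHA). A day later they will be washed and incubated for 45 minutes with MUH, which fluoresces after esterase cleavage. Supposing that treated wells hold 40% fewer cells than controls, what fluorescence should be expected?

Model answer. The signal is manufactured by the cells under treatment. A perturbation can alter such machinery separately from the property being reported. For example, losing efflux pumps raises a bacterial iron-starvation reporter through an unrelated stress regulator, falsely suggesting iron shortage.

Here, 60% of control fluorescence follows only if DHA leaves esterase activity per cell unchanged. Any increase would lift the reading and understate the loss.

There is reason to suspect a high reading. In glioblastoma, DHA can leave MUH near control values while reducing sulforhodamine B (SRB) protein staining by up to half, even though both detect ascorbate toxicity. The cause is unproven, and neuroblastoma may differ. To find out, read MUH, then fix and stain the same wells with SRB, and count parallel wells. Express each assay as a blank-corrected percentage of control, and accept SRB and counts if they fall without MUH.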